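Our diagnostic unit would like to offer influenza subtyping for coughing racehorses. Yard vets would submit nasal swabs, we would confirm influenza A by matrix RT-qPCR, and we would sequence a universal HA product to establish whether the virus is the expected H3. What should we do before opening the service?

First establish that your primers give readable sequence directly from swabs. In European pigs, a set described as universal fails on most positive swabs, even heavily loaded ones, and the lineage-specific pan-HA-SIV pool salvages about two thirds of those. For horses this is only a reason to check, and the swine pool is merely a candidate fallback.

Choose about eight equine swabs below matrix Cq 28 that represent your local viruses. Run your universal assay as written, with positive and no-template controls. Alongside it, try the pool's four pairs (H3 and the avian-derived, human-derived and 2009 pandemic H1 lineages) at 5 pmol per primer in a 25 µL one-step SuperScript III/Platinum Taq mix. Its programme starts with 48°C for 30 min and 94°C for 2 min, repeats 94°C/30 s, 55°C/30 s and 68°C/40 s 45 times, and ends with 68°C for 2 min. Sequence both sets of products.

If the universal assay reliably reads almost every swab and misses no lineage, launch with it. If not, adopt the pool only where it succeeds, and validate equine-specific primers for the remainder.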